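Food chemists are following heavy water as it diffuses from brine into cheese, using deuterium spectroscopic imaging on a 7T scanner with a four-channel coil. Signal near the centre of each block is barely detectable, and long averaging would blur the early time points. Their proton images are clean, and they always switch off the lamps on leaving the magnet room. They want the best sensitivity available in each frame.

**1. Which avoidable noise source might remain, and why would toggling the lamps miss it?**

The lighting's power supplies may still be live and emitting near 46 MHz, well away from the proton frequency. Noise that persists in both switch positions produces no difference between them. The chemists must cut power at the lighting circuit breaker and treat that condition as their reference.

**2. How can they find out what it costs them?**

Building staff should first find and mark the breaker, which could be in the technical room. They should authorise switching and establish that the oxygen monitor, ventilation, intercom and emergency lighting will still work.

The chemists then place a phantom in the coil, seal the RF door and record deuterium noise without pulses, at fixed gain and bandwidth. They measure with lamps on, lamps switched off and breaker off, repeating the series to expose drift. They examine all four noise spectra and standard deviations, and the channel covariance matrix.

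For each condition, R is its noise standard deviation over the breaker-off value. SNR falls to 1/R, and recovering it takes R² times the averaging. A hypothetical R of 1.4 would roughly double the time per frame. The practice comes from just one installation, so only local measurement gives the real cost.

**3. What should their routine become?**

Unless the switch alone is shown to be equally quiet, they should position the cheese, warn colleagues about the darkness, close the door and turn off the breaker for every run. After confirming that they can still monitor the experiment, they compare a brief noise recording with a similarly loaded breaker-off reference. Leftover excess calls for checking other powered equipment and the door seal. They restore lighting after the last frame, before retrieving the sample.

Noise prescans and calibration phantoms need the same room state, because reusing coil weights assumes similar covariance. If isolation brings no repeatable improvement, the switch suffices, with a fresh test after any lighting work.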